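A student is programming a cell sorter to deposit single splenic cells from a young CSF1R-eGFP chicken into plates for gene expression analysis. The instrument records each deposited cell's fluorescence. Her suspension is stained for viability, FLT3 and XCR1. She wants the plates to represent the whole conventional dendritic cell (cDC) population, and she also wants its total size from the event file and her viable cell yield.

What would a hasty sort of green cells get wrong? It would omit roughly 20% of cDCs, which express little or no eGFP yet have equally abundant surface CSF1R.

How should she select and count cells? She should plot FLT3 against XCR1 for all live singlets, sort the FLT3-high XCR1-positive cluster, and multiply its fraction of live singlets by her viable yield.

When should she consult eGFP? She should use it afterwards to annotate wells and measure this bird's reporter-negative share, because the rough estimate rests on scant evidence.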